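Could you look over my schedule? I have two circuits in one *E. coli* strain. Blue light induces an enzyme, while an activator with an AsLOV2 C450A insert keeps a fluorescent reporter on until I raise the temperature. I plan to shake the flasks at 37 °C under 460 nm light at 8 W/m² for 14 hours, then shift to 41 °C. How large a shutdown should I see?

You may see very little, because the reporter will probably be off before you heat it. C450A is adequate for brief handling light, but a night of blue illumination can drive these hybrids into their lit state without the usual adduct.

Your dose is 8 W/m² × 50,400 s, or about 400 kJ/m². That exceeds the roughly 350 kJ/m² sufficient for overnight switching in shaken cultures. Judging from thermal responses, allow for losing around nine tenths of your starting signal or more. Your activator may differ, as the evidence covers few proteins.

Start with three conditions: 37 °C dark, 37 °C under your lamps and 41 °C dark. Add insert-free and activator-free strains, and measure the broth temperature to exclude lamp heating. Normalize fluorescence to density and divide the 37 °C dark value by each treated value.

If light selectively suppresses the hybrid, induce your enzyme chemically so the flasks can stay dark. Alternatively, try shorter exposures or the G528A/N538E substitutions, validating either under your full schedule.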